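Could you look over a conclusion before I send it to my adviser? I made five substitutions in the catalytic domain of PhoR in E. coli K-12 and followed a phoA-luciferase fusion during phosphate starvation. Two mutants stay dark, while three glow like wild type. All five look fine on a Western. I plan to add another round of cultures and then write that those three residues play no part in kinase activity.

Hold that sentence, because a severely impaired PhoR may still switch the reporter fully on. Westerns and extra cultures cannot reveal that.

Purify those three variants, wild type and a phosphoacceptor histidine-to-alanine control. Measure autophosphorylation with [γ-32P]ATP on gels at least three times, within wild type's linear time range. Fit background-subtracted label per protein against time and divide each slope by wild type's. A ratio convincingly below your cutoff, say one half if that lies outside wild-type variation, marks an important residue despite the glow. Until then, write "kinase contribution undetermined."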